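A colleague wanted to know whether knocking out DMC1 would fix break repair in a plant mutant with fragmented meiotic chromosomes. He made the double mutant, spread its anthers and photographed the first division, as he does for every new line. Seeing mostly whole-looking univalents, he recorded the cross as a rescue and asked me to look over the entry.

I told him the verdict was premature. Univalents can look sound while carrying breaks, probably because joined sisters hold the pieces together. Provided damaged cells finish meiosis, he should score fragments at anaphase II to early telophase II, after sisters separate, in about 50 cells per genotype across several plants. Rescue requires that breaks form and that the double mutant then shows about as little fragmentation as dmc1 alone. He should also check that seed set approaches the low dmc1 level. Widespread late fragments would mean repair is still defective.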